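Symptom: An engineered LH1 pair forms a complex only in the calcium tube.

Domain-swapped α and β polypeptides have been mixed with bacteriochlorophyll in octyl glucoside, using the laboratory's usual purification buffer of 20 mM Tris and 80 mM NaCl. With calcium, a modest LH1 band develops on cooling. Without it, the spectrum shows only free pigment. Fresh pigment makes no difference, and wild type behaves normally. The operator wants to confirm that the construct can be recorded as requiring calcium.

Possible cause: The buffer may be too salty for this construct. An ionic strength around 0.06 M can push weak calcium-free assembly below detection and also reduce the yield with calcium. Normal wild-type behaviour does not exclude this, because wild type assembles well at twice that level.

Remedy: Retest near 0.02 M. The first two steps matter most.

1. Total the ionic strength as I = ½Σcz², using the molar concentration and charge of every ion, including chelators. Here NaCl supplies 0.08 M before Tris is counted. Do not cross-check in traditional 50 mM phosphate at pH 7.5, which is higher still, at about 0.12 M, and precipitates calcium.

2. Prepare 100 mL of fresh buffer from 435 mg Tris base and 221 mg Tris hydrochloride. Omit salt and avoid back-titration. Its ionic strength is about 0.015 M.

3. Mix the matched engineered chains with pigment. Substituting wild-type β can itself prevent assembly.

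4. Lower octyl glucoside from 0.9% to 0.75% and then to about 0.64%, checking the spectrum each time for the strongest B820 formation.

5. Set aside one untreated portion. Bring a second to 5 mM CaCl₂ and a third to 15 mM NaCl, so that each gains 0.015 M in ionic strength. Cool them to 4 °C and scan again.

6. Quantify B820 and LH1 relative to unbound pigment. Note the peak position independently, as calcium can improve yield without moving it.

7. Raise the salt in further runs to establish this construct's limit. The figures above rest on little evidence and are only starting points.

Interpretation: If a weaker calcium-free band now appears, record that calcium enhances assembly, stating by what factor and at what ionic strength. If it remains absent, record "no assembly detected without calcium under these conditions". Where yield is poor even with calcium, test the donor species' carotenoid, which may help more than the host's.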